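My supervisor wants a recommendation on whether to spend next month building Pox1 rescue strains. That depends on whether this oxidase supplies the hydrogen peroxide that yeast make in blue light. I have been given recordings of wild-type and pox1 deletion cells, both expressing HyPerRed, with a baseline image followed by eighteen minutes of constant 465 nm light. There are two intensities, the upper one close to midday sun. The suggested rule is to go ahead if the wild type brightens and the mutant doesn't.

That rule could make me reject a correct idea. Eighteen minutes of blue light will bleach HyPerRed continuously, and oxidation can only about double its output. Even a wild type making plenty of peroxide will probably hover at baseline for two minutes or so and then sink, more steeply at the upper intensity. If Pox1 is the source, the mutant should sink further, having less oxidation to offset the loss.

Above all, I need the peroxide-blind C199S probe, ideally in both backgrounds, recorded at each intensity with the original settings and frame times. Fitting a decay to the existing movies won't do, because the fit would take the peroxide signal with it.

Once I have those recordings, I'll convert every cell's median to f(t) = F(t)/F(before). Each sensor cell then gets R(t) = f_sensor(t)/mean[f_C199S(t)], with the denominator matched for strain, intensity and time. I'll graph mean R with confidence intervals next to the uncorrected sensor and control curves, so my supervisor can see that the response consists of fading less.

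To establish that the gap is real, I'll test sensor against control on the per-cell f values before correction. If a few bright cells skew things, I'll use Mann–Whitney.

I also have to exclude a mutant whose sensor simply works poorly. I'll give both strains 0.4 mM peroxide with minimal illumination. The active probe should respond in both, and C199S in neither.

I'll recommend the rescue strains if wild-type R climbs above 1, climbs further in stronger light, and is reduced by the deletion while the response to added peroxide survives. My note will say that R is relative and assumes the probes bleach equally. The two-minute shoulder is thinly documented, so I'll take its length and the fading rate from our own recordings.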